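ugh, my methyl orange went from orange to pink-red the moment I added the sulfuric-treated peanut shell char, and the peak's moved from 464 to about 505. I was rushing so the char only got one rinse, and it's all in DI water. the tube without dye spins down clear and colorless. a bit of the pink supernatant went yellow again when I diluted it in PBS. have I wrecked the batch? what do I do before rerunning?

No, your batch is almost certainly fine. One rinse left sulfuric acid behind, and DI water has no buffering to absorb it. Methyl orange turns red between about pH 4.4 and 3.1, with its acid form peaking near 505 nm. The return to yellow in PBS fits that, and a pH reading of the pink supernatant will confirm it.

Wash the char in warm DI water, about 50 to 100 mL per gram for 15 minutes each time, until successive washes hold steady around pH 5 to 6. If that drags on, soak it in 1% sodium bicarbonate overnight, loosely covered because it may fizz, then rinse thoroughly. This also converts acidic surface groups to their sodium form, so treat all batches alike. Dry as usual, then shake a little in water at your working dose for the full contact time and check the pH, since acid seeps slowly out of pores.

Rerun with samples, standards and a dye-only control at the same pH, around 6 to 7. If it drifts, use 5 to 10 mM phosphate throughout, bearing in mind that it can affect uptake.

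Don't use today's 464 nm readings, because the color shift looks like removal. You can reread saved supernatants diluted in PBS against matching standards, though that gives uptake under acidic conditions.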